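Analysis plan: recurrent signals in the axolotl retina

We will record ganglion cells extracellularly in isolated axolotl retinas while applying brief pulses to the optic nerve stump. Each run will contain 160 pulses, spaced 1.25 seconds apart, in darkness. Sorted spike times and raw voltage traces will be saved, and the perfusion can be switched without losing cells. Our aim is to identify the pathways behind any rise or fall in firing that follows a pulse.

Most analysts would first discard antidromically activated cells, check a bath shock, and count the remaining excited cells as coupled. That could greatly overstate coupling, because excitability changes caused by nerve stimulation can pass both checks.

Our primary comparison will therefore follow each response phase in the same cells before and during gap-junction blockade with 100 µM meclofenamic acid. For cells firing above 1 Hz, bin edges will be 0, 10, 20, 40, 80, 160, 320 and 640 ms. Each bin's rate will be tested against the 320 ms baseline by bootstrapping trials, with Bonferroni correction.

Loss of late suppression will verify drug action. Early excitation that persists despite this loss will be reported as unlikely to arise from coupling alone. A transient intrinsic change will be offered only as a candidate, since partial blockade, excitatory transmission and efferent fibers remain possible.

Separate runs will use 100 µM picrotoxin with 1 µM strychnine. Suppression sensitive to both treatments will be taken to support a route through coupled inhibitory amacrine cells.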